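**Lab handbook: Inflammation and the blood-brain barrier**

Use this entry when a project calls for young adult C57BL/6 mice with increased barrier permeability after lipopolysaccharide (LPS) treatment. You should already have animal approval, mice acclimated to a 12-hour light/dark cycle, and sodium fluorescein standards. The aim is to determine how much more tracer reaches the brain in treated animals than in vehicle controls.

People usually inject once and escalate, but a barely effective dose (3 mg/kg) lies close to one that can kill (5 mg/kg). Use two smaller doses instead.

1. Prepare one lot of O55:B5 LPS at 0.5 mg/mL in PBS, because potency differs between lots.
2. Inject 2 mg/kg intraperitoneally one hour after lights-off, under red light. Morning injections yield little leak.
3. **Repeat that dose 24 hours later.** Repetition is what makes leak consistent while keeping deaths rare. Continue checking weights and humane endpoints.
4. After another 24 hours, give 100 µL of 100 mg/mL fluorescein subcutaneously. Evans blue and dextrans are unsuitable for this small-molecule leak.
5. Anesthetize at 45 minutes, take serum and perfuse to clear dye from vessels.
6. Divide tissue dye per gram by serum dye per microliter to account for circulating tracer.
7. Confirm survival and separation from controls on a small scale before expanding. The schedule rests on limited work in young males, and experience elsewhere is mixed.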